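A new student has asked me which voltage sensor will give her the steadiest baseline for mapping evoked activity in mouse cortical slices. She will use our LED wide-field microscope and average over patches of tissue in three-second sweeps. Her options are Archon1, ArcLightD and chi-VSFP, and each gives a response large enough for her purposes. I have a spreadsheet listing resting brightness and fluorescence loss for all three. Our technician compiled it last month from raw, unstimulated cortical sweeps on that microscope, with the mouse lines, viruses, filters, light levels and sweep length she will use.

The first thing I want to know about any fading figure is where it came from. Values from laser-lit single cells can give the wrong order for LED-lit tissue, because the excitation differs and a tissue average includes background fluorescence. Archon1 in particular can look excellent on paper and still drift the most in a slice.

This spreadsheet, though, came from unstimulated tissue on her microscope, with her settings and expression methods. Whatever the background contributes is already in the numbers. I am making no leap from one kind of recording to another, so there is no reason to distrust the order or repeat the measurements before choosing.

I will simply sort by percentage loss, 100 × (F_start − F_end) / F_start, and recommend the sensor with the smallest value. If two are within the slice-to-slice scatter of each other, she can take whichever is more convenient. Sensitivity is adequate for all three, so it does not alter the choice. She can then start mapping, with routine baseline correction.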